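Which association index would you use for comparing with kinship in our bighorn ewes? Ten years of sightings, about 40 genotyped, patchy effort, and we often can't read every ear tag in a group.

I'd use the simple ratio index, calculated from groups in which you identified most of the ewes. The half-weight index is the usual alternative when animals are missed, but its correction assumes a particular detection bias and can overshoot. Run it as a sensitivity check, or for comparison with published values.

1. Use one day as the sampling period, and treat ewes in the same group as associated.
2. Start with groups where at least 80% of tagged ewes were read, then repeat at 50% and 100%. Strict filtering favours small groups, so check what you lose.
3. Calculate each pair's index only over periods when both were alive and tagged, and omit pairs that never overlapped instead of scoring them zero.
4. Require roughly ten sightings per ewe, and exclude lambs. Analyse seasons separately if data allow.
5. Test against relatedness using MRQAP, with range overlap and age difference as covariates, since relatives may simply share a home range. Repeat without mothers and daughters to see whether they drive the result.

If sightings per pair are very uneven, I'd prefer a binomial mixed model of days together out of days either was seen, with multiple membership random effects for the ewes. It gives poorly sampled pairs less weight.

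From now on, record the number of unread tags in every group.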